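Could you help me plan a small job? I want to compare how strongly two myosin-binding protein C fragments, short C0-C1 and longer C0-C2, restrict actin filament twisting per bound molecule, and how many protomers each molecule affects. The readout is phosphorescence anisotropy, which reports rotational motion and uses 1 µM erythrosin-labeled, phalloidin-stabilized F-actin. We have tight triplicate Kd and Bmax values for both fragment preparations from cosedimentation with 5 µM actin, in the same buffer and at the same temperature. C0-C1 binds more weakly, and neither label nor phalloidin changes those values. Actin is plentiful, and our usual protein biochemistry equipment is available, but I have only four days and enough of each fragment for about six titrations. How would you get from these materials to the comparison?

The natural route is to titrate each fragment, calculate occupancy from Kd and Bmax with allowance for ligand depletion, and fit anisotropy against bound fragment per protomer. That handles the weaker binding of C0-C1, and buffer, temperature, label and phalloidin are already accounted for. It still assumes that constants measured at 5 µM actin describe binding at 1 µM.

For independent sites on separate filaments, they would. However, N-terminal fragments of this protein are known to have several actin-contacting regions and can crosslink filaments, with C0-C2 the likelier to do so. A fragment held between two filaments gains affinity, and such bridging is favored at higher actin concentration. The fitted constants could then be precise but specific to 5 µM. Calculated occupancy at 1 µM would be wrong by a different factor for each fragment, and a twofold overestimate would roughly halve the inferred number of protomers affected. Bundling could also raise anisotropy without any change in twisting within a filament.

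Simple binding may well hold, but tight triplicates at one actin concentration cannot distinguish these accounts, and the risk falls directly on the requested comparison. New binding curves would consume scarce fragment. The optical measurement leaves the protein available, however, so the same samples can supply their own occupancy.

The plan is therefore to run three titrations per fragment as separate samples at 1 µM actin, with points concentrated at low occupancy and extending to the plateau. Immediately after each reading, spin an aliquot at low speed to detect bundles. Pellet the remainder at high speed and quantify fragment and actin on gels against standards, subtracting fragment that pellets alone. This should take three days and leave half the material for repeats.

Fit anisotropy against measured binding density, v, using unbundled samples and taking the affected fraction as 1 − (1 − v)^n. The initial slope gives restriction per bound molecule, and n gives a model-dependent number of protomers affected. The slope comparison should be fairly secure, whereas n is reportable only if the curve levels off before bundling begins.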